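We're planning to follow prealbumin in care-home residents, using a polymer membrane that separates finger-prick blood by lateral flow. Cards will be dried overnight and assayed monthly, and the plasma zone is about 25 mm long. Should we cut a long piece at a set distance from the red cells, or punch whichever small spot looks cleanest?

Choosing by appearance lets the sampled location wander between visits, and any underlying gradient then enters your trend. Ship-based plankton surveys can miss regional warming, probably because their routes drift into colder water.

Your punch could drift too. On glass-fiber strips, for unexplained reasons, the first 5 mm past the red cells can yield nearly double the protein per area, with a gentle decline thereafter. I can only suspect this of your membrane, but punches creeping outward would then mimic falling prealbumin.

Take the long piece. First compare unnormalized recovery in consecutive 5 mm sections, using triplicates from at least two donors. If the profile matches, discard the first band and extract 5 to 20 mm. Correct strip-wide offsets using total protein, and save the raw results.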